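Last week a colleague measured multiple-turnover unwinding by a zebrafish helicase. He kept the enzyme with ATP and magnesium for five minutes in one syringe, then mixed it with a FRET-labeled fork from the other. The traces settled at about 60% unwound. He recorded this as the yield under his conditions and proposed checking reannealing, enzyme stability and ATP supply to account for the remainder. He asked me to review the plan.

Going straight to those explanations is the usual course, and it can mislead when a helicase has been equilibrated with DNA and started with ATP. That order may itself hold the plateau down. His enzyme, however, spent its five minutes with ATP and magnesium and met DNA only at mixing. Preloading cannot have caused his shortfall, so I told him to proceed.

For ATP supply, he should calculate basal kcat × syringe enzyme concentration × incubation time, compare it with the ATP loaded, and see whether fresh ATP restarts a reaction that has leveled off. For stability, he can vary the time at assay temperature and add fresh enzyme at the plateau. For reannealing, he can mix the separated strands at assay concentrations and watch how quickly FRET returns. If he tries a capture strand, he should titrate it, because it may also sequester helicase.

His description of the result can stand. It should appear with the substrate, the starting procedure and the fact that repeated binding was allowed.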